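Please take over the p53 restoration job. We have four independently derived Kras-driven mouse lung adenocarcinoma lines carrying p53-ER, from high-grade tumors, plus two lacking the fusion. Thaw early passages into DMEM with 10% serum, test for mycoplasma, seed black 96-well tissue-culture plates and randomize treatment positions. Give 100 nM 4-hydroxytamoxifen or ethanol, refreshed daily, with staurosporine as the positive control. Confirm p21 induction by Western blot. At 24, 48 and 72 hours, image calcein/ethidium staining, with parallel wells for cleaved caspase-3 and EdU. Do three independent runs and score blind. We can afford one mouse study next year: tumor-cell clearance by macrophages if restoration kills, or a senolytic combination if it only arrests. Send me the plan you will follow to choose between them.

Before choosing a mouse study, I need to know whether these plates can distinguish the two outcomes that matter in a tumor. Tamoxifen toxicity seems unlikely at 100 nM, and the lines lacking the fusion would reveal it. Daily dosing and p21 induction address failed activation. Caspase staining could miss nonapoptotic death, but ethidium covers that, and staurosporine checks detection. Medium changes could remove dead cells, although substantial killing should still appear as falling live counts across the time course.

The larger risk is that cell fate after p53 activation depends on the surroundings. Rigid plastic, abundant nutrients and serum provide strong survival signals. In a high-grade tumor, p53 acts alongside limited nutrients, altered attachment and immune attack. All four lines could therefore arrest reproducibly in these wells even though restoration eliminates the same cells in a lung, although labs report mixed results on whether growth on plastic masks killing. More lines or runs would share that bias. Clear killing on plastic would be informative, but arrest alone would be weak grounds for abandoning the clearance study. Spheroids would only partly close the gap, since they still lack the host.

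I also cannot equate loss of EdU at 72 hours with senescence. A reversible p21-driven pause would look the same and might offer a senolytic nothing to target.

I will run the culture experiment as written, with two additions. First, I will wash out the drug in parallel wells and follow regrowth and senescence markers for roughly a week. Second, I will reserve a few animals from the single mouse study as its opening stage, restoring p53 in established lung tumors and examining death, proliferation and macrophages at roughly two and seven days. Tumor-cell death or loss will send the remaining animals to clearance, whereas persistent, arrested cells, supported by the washout result, will send them to senolytics. I am fairly confident that choosing from plastic alone risks the wrong study, though I cannot predict which outcome the tumors will show.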